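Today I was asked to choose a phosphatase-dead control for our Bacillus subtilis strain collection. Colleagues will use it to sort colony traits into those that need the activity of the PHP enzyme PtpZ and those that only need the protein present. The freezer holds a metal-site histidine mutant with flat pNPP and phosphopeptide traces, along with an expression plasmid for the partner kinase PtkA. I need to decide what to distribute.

Those traces cannot justify the label. Such a mutant might still strip its kinase as thoroughly as wild type given time, making every rescue ambiguous. I don't know how often that happens, so I'll check.

I'll also change the motif III catalytic arginine to alanine, incubate both mutants and wild type with phosphorylated PtkA for two hours, and immunoblot. I'll distribute a mutant only if phosphotyrosine per total PtkA stays at the no-enzyme level while wild type lowers it. Only then could rescue suggest that the protein's presence is enough.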